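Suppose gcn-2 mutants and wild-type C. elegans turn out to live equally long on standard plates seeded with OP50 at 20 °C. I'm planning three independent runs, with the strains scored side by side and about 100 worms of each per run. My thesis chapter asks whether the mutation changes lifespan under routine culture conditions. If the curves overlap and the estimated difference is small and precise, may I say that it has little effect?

Taking overlapping curves at face value can mislead when both strains are dying early from strongly induced RNAi against an essential gene. On rrt-1 RNAi, for example, gcn-2 mutants can look like wild type when the bacterial culture receives 1 mM IPTG, although they live about a tenth less than wild type when it receives 0.25 mM. In that sort of experiment, you would try the lower concentration before dismissing the gene.

Your worms, however, will be eating plain OP50, and your question is about routine conditions. There is no knockdown and no induction to adjust, so the ordinary reading is the right one.

Score both strains by the same rules, censor lost animals consistently, and plot the survival curves for each run. Report the lifespan difference with a confidence interval that accounts for variation among runs. If that interval is narrow and close to zero, go ahead and write that the mutation has little effect on lifespan on OP50 at 20 °C.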